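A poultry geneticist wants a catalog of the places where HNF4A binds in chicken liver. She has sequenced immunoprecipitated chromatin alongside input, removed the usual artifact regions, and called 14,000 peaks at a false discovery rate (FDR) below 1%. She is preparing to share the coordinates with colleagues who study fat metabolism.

**Is the catalog ready?**

No. Even at this FDR, a quarter or more of peaks can lie in closed chromatin. These are mostly far from promoters and largely fail independent ChIP-qPCR.

**What should she do first?**

Because HNF4A binds accessible DNA, she should intersect each peak's most enriched 250 bp with chicken liver DNase-sensitive regions. Only overlapping peaks enter the catalog, and the others go in a separate file.

**Must she map accessibility in her own birds?**

No. A map from closely related material, such as primary chicken hepatocytes, can serve.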